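What does detecting a molecule prove about its whereabouts? In isolated leaf cells kept dark, a protein bound for the chloroplast's internal membranes can stop in the surrounding fluid, probably because insertion needs a light-driven proton gradient. Its tag glows, but from the wrong place.

Cultured locust neurons, meanwhile, pump out several calcium dyes or pack them into internal compartments. Trapped dye still fluoresces but no longer reports on the cytosol. By different routes, both molecules end up detectable outside their place of work.

**Worked case**

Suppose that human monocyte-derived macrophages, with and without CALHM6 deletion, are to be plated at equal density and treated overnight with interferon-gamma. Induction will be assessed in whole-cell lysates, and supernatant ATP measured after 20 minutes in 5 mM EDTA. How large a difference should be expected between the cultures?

A lysate band, like those fluorescent signals, establishes only presence, and ATP release calls for a channel at the surface. Mouse CALHM6, unlike CALHM1, gives no detectable release on brief chelation, probably because it awaits recruitment from inside the cell. We should therefore suspect that the human cultures will barely differ, even if their channel is functional.

To find out, run the successful mouse procedure alongside. Keep resting cells in normal calcium-containing medium for three hours with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, an inhibitor of ATP breakdown. Subtract inhibitor-only readings. If human cells behave similarly, a CALHM6-dependent difference should emerge in this arm alone.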